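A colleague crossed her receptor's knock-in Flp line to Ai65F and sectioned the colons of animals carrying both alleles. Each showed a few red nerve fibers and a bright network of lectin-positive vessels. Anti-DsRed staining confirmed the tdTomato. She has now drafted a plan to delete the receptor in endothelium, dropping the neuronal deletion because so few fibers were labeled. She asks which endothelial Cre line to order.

The red vessels are in the gut of an Ai65F mouse, and every animal examined carried Flp. This reporter has its own promoter and can make tdTomato in gut, bladder and tracheal vessels without any driver. That protein is real, so antibody staining and agreement between animals cannot tie it to her receptor. The proposed knockout rests on probable background.

Before ordering, she should section colons from reporter-only mice, matching reporter copy number, staining and exposure, and compare vessels and nerves separately. If vessels are red in both genotypes, they come off her map, and developmental expression is no reason to keep them. An endothelial deletion would then need independent support, such as in situ hybridization. If control vessels are clean, the signal deserves investigation as driver-dependent. The evidence for this background is limited, so her own controls should decide.

Dropping the neuronal deletion is also premature. A cross can report well in one ganglion and miss most expressing cells in another. She should first measure the fraction of transcript-positive neurons labeled in each population supplying the colon.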